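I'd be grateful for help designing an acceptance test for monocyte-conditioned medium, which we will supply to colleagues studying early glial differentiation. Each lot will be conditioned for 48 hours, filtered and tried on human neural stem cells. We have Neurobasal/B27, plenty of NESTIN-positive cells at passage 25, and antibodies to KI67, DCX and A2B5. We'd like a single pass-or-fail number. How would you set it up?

You are choosing one cellular response to certify a mixture with several effects. The temptation is to pick whichever moves most reliably in the cultures at hand. Yet those cultures may be capable of only some responses, and the sturdiest needn't track the one that your users care about.

With your materials, you would probably settle on KI67, because proliferation falls in Neurobasal/B27 and at late passage. That could pass lots with no glial activity. Choose the glial marker A2B5 instead, and you could fail good lots: that base can obscure both it and neuronal DCX, while extended passaging can abolish the A2B5 increase. NESTIN staining won't warn you. This behaviour has no established mechanism and has been explored in only one line.

Make your number the A2B5 fold change, but don't reject anything on a flat reading from those cultures. Obtain cells below passage 10, bank them, and run the test in KnockOut DMEM/F-12 plus 2% B27. Qualify it with one lot at 5%, 12.5% and 25% for eight days, comparing both bases and including a known inducer. Look for only about a 1.4-fold rise over identically incubated cell-free medium at the top dose, so measure replicate scatter before fixing a threshold. Then put an active reference lot on every plate, and count a failure only when that reference responds.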